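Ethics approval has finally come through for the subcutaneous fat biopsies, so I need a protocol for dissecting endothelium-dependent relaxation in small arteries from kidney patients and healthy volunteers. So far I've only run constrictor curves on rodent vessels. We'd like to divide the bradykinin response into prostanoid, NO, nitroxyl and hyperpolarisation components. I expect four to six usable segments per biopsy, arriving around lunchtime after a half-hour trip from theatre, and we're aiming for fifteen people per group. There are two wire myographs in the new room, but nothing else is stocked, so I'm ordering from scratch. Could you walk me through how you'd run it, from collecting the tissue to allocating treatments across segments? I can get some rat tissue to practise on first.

I'd run one bradykinin curve per segment, in parallel, on the biopsy day. Collect tissue, cut without diathermy, into ice-cold physiological saline and dissect 2 mm segments, 200 to 400 µm across.

Mount on 40 µm wire in Krebs at 37°C with 95% oxygen/5% CO2. Include EDTA (26 µM), as cysteine may otherwise miss nitroxyl, possibly because trace copper converts it to NO. Equilibrate for 30 minutes, normalise to 0.9 of IC100, and check responses to 60 mM KCl and, after preconstriction, 1 µM bradykinin. Don't exclude weak relaxers, since that may be the disease.

Incubate blockers for 30 minutes, titrate U46619 to about 70% of the KCl response, then add bradykinin (0.1 nM to 3 µM). Randomise segments to:

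- Vehicle.
- Indomethacin (10 µM), for prostanoids.
- Indomethacin and L-NAME (300 µM), for NO synthase products.
- Both plus apamin (100 nM) and TRAM-34 (1 µM), for hyperpolarisation.
- Indomethacin and carboxy-PTIO (200 µM), for NO.
- Indomethacin, carboxy-PTIO and fresh L-cysteine (3 mM, three minutes before bradykinin), for putative nitroxyl.

With four segments or channels, run the last two as second curves on the first two, checking repeatability beforehand. Finish with nitroprusside (10 µM). Compare curve areas, pEC50s and maxima with participants as n, remembering that the pathways overlap.

Also order fine forceps, spring scissors, a dissecting microscope and dish, plus Angeli's salt and DEA/NO to validate the scavengers. Use second curves to confirm that cysteine inhibits Angeli's salt in both patients' and volunteers' arteries, since success in one group doesn't validate the other. Practise on rat mesenteric arteries using acetylcholine, as they respond unreliably to bradykinin.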